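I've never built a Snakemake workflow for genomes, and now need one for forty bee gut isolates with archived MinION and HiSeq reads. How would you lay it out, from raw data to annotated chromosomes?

I'd start with Hybracter, an existing Snakemake workflow that assembles long reads first, recovers plasmids, polishes and reorients chromosomes. Give it a CSV of sample names, read paths and minimum chromosome lengths, then write a small Snakefile for CheckM2, GTDB-Tk and Bakta.

To build everything yourself, use one rule each for fastp, Filtlong, Flye, Plassembler, Medaka, Dnaapler, Polypolish and Pypolca with --careful, followed by those three. Connect them through a sample wildcard, with a pinned conda environment and log per rule.

Match Medaka's model to the archived flow cell and basecaller, since defaults assume newer chemistry. Use Unicycler for isolates below roughly 25x long-read depth.

Do a dry run with snakemake -n and finish two isolates before launching all forty. A quick Mash comparison of long and short reads catches mispaired archives.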